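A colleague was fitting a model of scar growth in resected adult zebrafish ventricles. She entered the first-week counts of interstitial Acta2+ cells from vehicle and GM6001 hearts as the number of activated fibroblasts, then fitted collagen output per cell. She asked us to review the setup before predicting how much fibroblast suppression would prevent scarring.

Replace the input with counts of nonendothelial, col1a2 reporter-positive cells expressing postnb and fn1a/b. Fibroblasts here activate without measurably increasing acta2, and the Acta2+ cells added by GM6001 lack the reporter, so the fit may credit collagen to the wrong population. Renaming the variable "myofibroblast-like" fixes nothing. Because the evidence covers only one reporter and the first week, check the fibroblast share in co-stained sections by dividing double-positive cells by all nonvascular Acta2+ cells. Expect almost none, and refit before predicting anything.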